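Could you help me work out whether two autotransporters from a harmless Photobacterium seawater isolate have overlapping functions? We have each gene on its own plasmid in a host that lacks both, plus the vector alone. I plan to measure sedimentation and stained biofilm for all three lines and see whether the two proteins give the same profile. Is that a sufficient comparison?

Two proteins can both look inert in sedimentation and biofilm data while sharing a measurable effect. That is so for a pair of adhesins in a strain of P. damselae, where each makes spun pellets slower to disperse. Your pair may or may not behave that way, so follow negative profiles with this test.

Adjust late-exponential cultures of all three lines to OD600 0.5 with growth medium. Pellet 5 mL portions in 15 mL tubes for 5 minutes at 3,220 g and 4 °C. Without decanting or dislodging anything, roll them at 33 rpm at room temperature. Measure the liquid's OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes. The control should cloud gradually. Finish by resuspending completely, and resolve any mismatch in total OD600 before going further.

With three or more independent experiments, you can compare areas under the curves by one-way ANOVA and Tukey's test. If only one line consistently trails the control, report that difference. If both do, report resistance to dispersal as a shared phenotype.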